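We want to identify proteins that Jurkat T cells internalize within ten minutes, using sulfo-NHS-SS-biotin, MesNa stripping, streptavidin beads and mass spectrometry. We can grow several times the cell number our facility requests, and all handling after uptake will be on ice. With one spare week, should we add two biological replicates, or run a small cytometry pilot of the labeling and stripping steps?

Too little material is what people usually fear, but you have cells to spare.

What catches my eye is the imbalance between the pool you keep and the pool you must cancel. When the second is much larger, cancelling nearly all of it may still leave as much as you meant to keep.

After ten minutes, most of your biotin will probably be outside. Any that MesNa spares will reach the beads and make resident surface proteins look internalized, in every replicate alike. I can only suspect this for Jurkat cells, since even HeLa results conflict, spanning under 0.1% to about 2% residual label.

So choose the pilot. Stain fixed, permeabilized cells with fluorescent streptavidin, setting unstripped cells as the total. Never-warmed, stripped cells give the residual fraction r, and warmed, stripped cells minus that background give uptake f. The contaminating share is r(1 − f) / [f + r(1 − f)].

If that is too high, try 25–50 µg/mL free streptavidin on intact, stripped cells for 30 minutes on ice. Check that it removes the outside signal alone, and wash five times before lysing. Include a matching never-warmed control in the spectrometry, and subtract it peptide by peptide.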